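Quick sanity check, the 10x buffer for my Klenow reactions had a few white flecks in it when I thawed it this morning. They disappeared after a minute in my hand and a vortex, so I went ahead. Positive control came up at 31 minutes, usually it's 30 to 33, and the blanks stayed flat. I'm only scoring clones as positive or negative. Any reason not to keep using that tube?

No, keep using it. White flecks in a freshly thawed 10x buffer are usually DTT or salts that came out of solution in the cold, and once they redissolve the buffer is back to its proper composition. Your positive control came up within its usual range and the blanks stayed flat, so today's positive and negative calls stand.

Just do the same each time you thaw it: warm it in your hand, vortex until clear and give it a quick spin before pipetting, so that everything goes in at the right concentration. If the flecks are ever slow to dissolve, a couple of minutes at 37 °C should clear them. I'd only open a fresh tube if they stop dissolving or the control starts coming up consistently later than 33 minutes.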